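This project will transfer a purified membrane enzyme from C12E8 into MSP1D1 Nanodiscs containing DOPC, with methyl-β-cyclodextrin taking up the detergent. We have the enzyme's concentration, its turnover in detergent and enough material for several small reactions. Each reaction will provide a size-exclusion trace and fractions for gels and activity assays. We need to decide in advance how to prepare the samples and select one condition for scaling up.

Peak height and shape after cyclodextrin treatment depend on assembly temperature, even when the lipid is fluid throughout. Cold reactions give fewer well-formed discs, seen as lower, broader, earlier peaks. Screening recipes on ice could therefore make every recipe look poor, and we will not rely on longer incubation to compensate.

Each 100 µl reaction will equilibrate for 5 minutes at 30 °C, receive a single dose of cyclodextrin equimolar to total detergent, and be mixed at once. After 10 more minutes at that temperature, it will be cooled for ultracentrifugation and chromatography. The millilitre preparation will get 15 minutes.

We will begin near eight scaffolds per enzyme and increase added lipid from zero, since purified protein brings its own. Conditions will be ranked by peak height and width at 280 nm, provided enzyme and scaffold coelute ahead of empty discs.

The temperature evidence comes from empty discs, so the benefit for loaded ones is uncertain in size. We will also resolubilise discs with detergent and substrate and compare turnover per enzyme with the starting value. If it falls, we will seek the lowest temperature giving both a sharp peak and retained activity.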